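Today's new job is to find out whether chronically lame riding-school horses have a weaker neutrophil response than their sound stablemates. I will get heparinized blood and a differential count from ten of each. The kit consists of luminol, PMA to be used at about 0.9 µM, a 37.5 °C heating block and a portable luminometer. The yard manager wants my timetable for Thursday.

Most people would book 30 minutes per run, because several other mammals peak at 10–15 minutes. Horse blood under these conditions peaks at around 50–60, so I would be stopping on the upslope, unable to tell a delayed response from a small one.

I will allow at least 90 minutes per tube, reading every five and keeping it warm and dark throughout. That peak time is only a starting estimate, so I will try a few horses before Thursday and lengthen the slots if their highest values come near the end.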